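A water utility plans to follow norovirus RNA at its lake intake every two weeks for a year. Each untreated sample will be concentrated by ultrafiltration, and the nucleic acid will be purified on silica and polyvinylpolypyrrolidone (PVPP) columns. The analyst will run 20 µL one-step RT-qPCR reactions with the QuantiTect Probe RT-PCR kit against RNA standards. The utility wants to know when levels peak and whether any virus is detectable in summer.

**1. The usual approach is to add only bovine serum albumin (BSA), which can leave sensitivity unused. What should the analyst add?**

Add T4 gene 32 protein (gp32) at 25 ng/µL, or 500 ng per reaction. With this kit, it lowers norovirus Ct by several cycles in at least one column-purified source water concentrate, while BSA alone gives about one cycle at best. That gap could decide whether summer samples are detected. Non-acetylated BSA at 400 ng/µL can accompany gp32, although the pair is not known to beat gp32 alone. Avoid GC-RICH solution and 1 M betaine, which can cost positive reactions. Give standards the same mix as samples, so that any general boost does not inflate the estimates.

**2. How can the analyst tell whether it helps with this lake?**

Laboratories get different results, so a local test comes first. Spike equal amounts of norovirus RNA into a difficult purified intake extract and into clean water. On one plate, run each in triplicate in the usual mix, including any BSA, with and without gp32. Add unspiked extract and no-template controls. Keep gp32 if it restores detection in the spiked extract or lowers its Ct by more than the replicate scatter. Otherwise, omit it.

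**3. Which controls are still needed during the year?**

Every extract needs a spiked-RNA control. Even with both proteins, virus seeded before extraction reads about 3 to 10 cycles later in many concentrates than in clean water, counting any extraction loss. If the RNA spike trails clean water by more than about 2 cycles, try dilution or repurification and retest. If it is on time but seeded virus reads late, look for losses during extraction. The analyst should run the comparison before the first sampling date and use the chosen mix all year.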